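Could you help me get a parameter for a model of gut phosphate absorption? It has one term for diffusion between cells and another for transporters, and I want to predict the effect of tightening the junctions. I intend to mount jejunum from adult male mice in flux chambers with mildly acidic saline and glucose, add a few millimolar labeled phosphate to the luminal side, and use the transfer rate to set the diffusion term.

Phosphate crosses this tissue faster in the absorptive direction than in reverse at 2 mM, whereas the rates are similar at 70 mM. The leading explanation is a carrier, with NaPi-IIb ahead of other candidates, although a lumen-negative voltage could contribute in unclamped tissue. Your plan would put that excess into the diffusion term and exaggerate what tightening the junctions could achieve.

Set the term using a 70 mM gradient at 0 mV. Divide the steady transfer rate by tissue area and donor concentration to get permeability.

Then test your lower concentration in matched pieces at 0 mV, giving one phosphate and tracer luminally and the other serosally. Similar fluxes justify calling transport mostly passive. If absorption is greater, try removing sodium or inhibiting NaPi-IIb. Should the gap close, calculate passive permeability from the blocked or reverse flux. Otherwise, that run supplies only total permeability.

Since 70 mM is above normal luminal levels, the dominance of diffusion there does not give its share in vivo. Enter the 70 mM permeability as your passive coefficient, and fit the transporter term separately.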